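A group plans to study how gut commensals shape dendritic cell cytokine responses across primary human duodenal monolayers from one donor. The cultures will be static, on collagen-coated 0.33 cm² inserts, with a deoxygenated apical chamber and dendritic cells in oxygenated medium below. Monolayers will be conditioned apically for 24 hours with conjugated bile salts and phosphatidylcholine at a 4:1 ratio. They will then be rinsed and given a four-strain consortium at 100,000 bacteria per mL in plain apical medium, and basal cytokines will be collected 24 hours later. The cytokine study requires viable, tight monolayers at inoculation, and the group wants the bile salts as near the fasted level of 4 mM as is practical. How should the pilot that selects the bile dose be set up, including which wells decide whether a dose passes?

My first thought is a dose series with resistance measured after 24 hours, but I need to check that this represents what the bacteria will meet.

Conjugated bile salts are largely ionized, and duodenum has little active bile salt uptake, so I expect membrane damage to be the main limit. Phosphatidylcholine softens that by forming mixed micelles, so I would hold the ratio constant, giving 4/4 = 1 mM lipid at the top dose. Bacterial deconjugation could increase toxicity, but the bacteria arrive after the bile is removed, so it cannot affect fitness at inoculation.

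Apical deoxygenation could reduce the cells' capacity for repair, which rules out choosing the dose in ordinary aerated wells. The rinse matters too, since it could dislodge cells that bile has loosened.

Then there is the measuring itself. Repeated electrode readings admit oxygen, cool the cultures and stir a small static volume, potentially disturbing protective mucus. A tracer present throughout adds an exposure that the real study lacks. Monitored wells might therefore tolerate a different dose from undisturbed ones. Bile medium can also alter conductivity and interfere with viability assays, so I want the readings taken in plain medium.

I would run 0, 1, 2, 3 and 4 mM, with four inserts per dose in each of two independent platings, using the study's collagen, volumes, oxygen gradient and dendritic cell schedule. The deciding wells would be bacteria-free inserts that have a baseline resistance reading, remain undisturbed for the full 24 hours, and are then rinsed exactly as planned. At the time inoculation would occur, I would measure resistance, then small-tracer permeability, and finally live/dead staining with cell coverage.

I would select the highest dose that, in both platings, retains at least 80% of the rinsed zero-bile control's blank-corrected resistance, keeps permeability within the control range, and leaves a continuous layer that is at least 90% viable. Those cutoffs are judgments to fix beforehand. I expect a dose between 2 and 4 mM to pass, though I am much surer of the design than of this donor's tolerance.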